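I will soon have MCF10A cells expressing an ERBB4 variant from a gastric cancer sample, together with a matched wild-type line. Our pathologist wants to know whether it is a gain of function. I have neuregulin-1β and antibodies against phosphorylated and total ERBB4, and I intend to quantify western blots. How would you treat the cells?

Most people would starve them overnight and add neuregulin for ten minutes. In MCF10A that can leave an activating variant looking just like wild type, so a match would mean only "undetermined".

Instead, withdraw EGF for eight days while keeping 10% serum, with and without 50 ng/mL neuregulin-1β. This uncovers increases that the pulse hides. Carry S303F along as a positive control, and blot with both antibodies plus a loading control. Base your answer to the pathologist on those day 8 lysates, comparing phospho/total ratios with wild type in each medium.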